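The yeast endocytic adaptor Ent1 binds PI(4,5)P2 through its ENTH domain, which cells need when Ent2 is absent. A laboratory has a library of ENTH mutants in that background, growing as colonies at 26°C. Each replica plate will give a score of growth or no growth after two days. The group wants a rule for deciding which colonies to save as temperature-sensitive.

Start with what produces a score. In a simple model, activity at temperature T is

A(T) = P(T) × L(T) / [K(T) + L(T)],

where P is the amount of folded protein, L is free lipid, and K is the dissociation constant. A colony grows when A exceeds a threshold.

Growth at 37°C guarantees growth at 35°C if A can only decline with warming. However, although heat may reduce P and increase K, it also increases PI(4,5)P2. Activity could thus slip below the threshold at 35°C and cross back by 37°C. Scored only at the extremes, that mutant would pass as normal.

It follows that the primary replicas must include an interior point. Use 26, 35, and 37°C, and save a colony if it grows at 26°C and fails at either of the others. Later tests examine only what this rule saved. Because P and K depend on the construct, repeat the series after changing dosage or truncating the protein.

The lipid explanation is unproven, and the model does not establish that Ent1 reverses. Check by repeated spotting against wild type at verified temperatures of 26, 30, 35, and 37°C, recording each separately.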